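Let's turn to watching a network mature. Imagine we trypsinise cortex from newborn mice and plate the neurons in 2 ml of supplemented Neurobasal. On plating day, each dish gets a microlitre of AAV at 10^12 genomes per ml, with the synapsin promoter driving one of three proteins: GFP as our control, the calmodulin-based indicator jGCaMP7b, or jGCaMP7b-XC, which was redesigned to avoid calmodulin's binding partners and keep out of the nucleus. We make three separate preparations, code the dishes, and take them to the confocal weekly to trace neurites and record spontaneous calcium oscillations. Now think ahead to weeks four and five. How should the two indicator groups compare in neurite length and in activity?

Picture a neuron just after plating. It has lost its processes and some surface protein to trypsin, and it shares the dish with about a billion vector genomes, roughly a thousand or more per cell at ordinary densities. Could stripped receptors leave it with too little indicator to matter? They would have to stay missing for days, whereas they recover over hours while the virus is still present. Synapsin-driven expression then builds over a week or two, and because the neuron doesn't divide, it never dilutes the vector.

As synapses form, each burst admits calcium, which the cell's own calmodulin translates into channel regulation and CREB-dependent transcription that supports growth. A neuron making jGCaMP7b accumulates a calmodulin-containing protein that interferes with L-type channels and this signalling, and over weeks the indicator increasingly enters the nucleus. A neuron making the XC version is largely spared. It still experiences calcium buffering, but to erase the difference, buffering would have to cause most of the harm. With the same sensor core and vector dose, it should be a broadly shared burden, on top of which only the conventional indicator adds substantial interference.

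By week four, the worst-affected neurons may have died, leaving you to trace healthier survivors. That would narrow the gap, but hiding it would require affected cells to vanish almost as soon as they became abnormal. This damage develops gradually, so many should remain visible with filled nuclei and stunted arbors.

At weeks four and five, I would expect the jGCaMP7b-XC neurons to have longer, more branched neurites, close to the GFP controls, and to sustain robust, synchronised calcium oscillations. The jGCaMP7b neurons should have shorter or retracting neurites and weaker, less frequent, less coordinated oscillations, often with prolonged transients. The gap should be clearest in cells with nuclear indicator and will probably widen by week five.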